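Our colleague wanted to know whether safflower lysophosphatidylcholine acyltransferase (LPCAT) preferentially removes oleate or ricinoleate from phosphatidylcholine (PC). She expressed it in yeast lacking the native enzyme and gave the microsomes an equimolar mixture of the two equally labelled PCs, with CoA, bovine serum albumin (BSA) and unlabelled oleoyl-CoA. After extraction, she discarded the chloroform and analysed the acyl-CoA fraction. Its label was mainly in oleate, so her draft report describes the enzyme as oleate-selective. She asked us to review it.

The conclusion does not follow, because the discarded chloroform probably held most of the product. Without BSA, yeast thioesterases split ricinoleoyl-CoA about five times faster than oleoyl-CoA. Adding BSA protects oleoyl-CoA but does little for ricinoleoyl-CoA, and the unlabelled pool cannot rescue it. Plant LPCATs typically remove ricinoleate three to six times faster than oleate, yet nearly all of it becomes free acid. Her analysis may well have reversed the true preference.

She should repeat the work as follows.

1. Incubate each acyl-CoA with empty-vector microsomes at the working BSA concentration to check its survival.
2. Deliver 9 nmol of the labelled PC mixture to freeze-dried microsomes containing about 40 µg protein. Add 200 nmol CoA, 1 mg BSA and 10 nmol unlabelled oleoyl-CoA in 100 µl phosphate buffer, pH 7.2. Incubate at 30 °C for an hour.
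3. Alongside, run an empty-vector control and a reaction with dithionitrobenzoic acid (DTNB) in excess over free thiols, including the added CoA.
4. Extract with acetic acid and chloroform/methanol. Save both phases and the denatured BSA, which carries most of the acyl-CoA.
5. Resolve the chloroform phase by thin-layer chromatography and count free ricinoleic and oleic acids separately.
6. Wash the aqueous phase and protein three times with chloroform. Saponify, acidify, extract, separate and count their fatty acids.
7. For each acyl group, calculate transfer = (acyl-CoA dpm + free acid dpm − control dpm) / specific radioactivity, using the summed empty-vector pools as the control. The ratio of these totals gives the selectivity.

DTNB scavenges CoA, so it should leave only traces of either product. Free acid that persists suggests phospholipase activity. Simply omitting CoA would only halve release, since thioesterases regenerate it from the added oleoyl-CoA. Her report should also state that the ricinoleoyl-CoA intermediate is inferred from CoA dependence and the hydrolysis test.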